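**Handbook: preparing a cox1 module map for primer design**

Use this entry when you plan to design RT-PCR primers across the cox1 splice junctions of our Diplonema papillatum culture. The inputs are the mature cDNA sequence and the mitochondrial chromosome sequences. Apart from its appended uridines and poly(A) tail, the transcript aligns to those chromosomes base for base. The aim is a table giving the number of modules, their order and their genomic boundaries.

Ordinary alignment is sufficient for this job. Module maps need extra care when a short piece of a diplonemid transcript is left without a genomic match. In Hemistasia cox1, some such pieces fit the DNA beside a neighbouring module once A-to-I and C-to-U editing is allowed. Here every encoded base already has a match, so there is no leftover piece to explain.

1. Align the cDNA to the chromosomes with a standard local nucleotide aligner, searching both strands. The modules are transcribed separately and trans-spliced, so expect separate hits.

2. Sort the hits by their position in the cDNA and write each in transcript orientation. The transcript gives the module order, which cannot be read from the order of the chromosomes in the file.

3. Mark the non-encoded Ts between modules as uridines appended to the upstream module, and mark the terminal As as the poly(A) tail. Both are added to the RNA, so neither needs a genomic locus.

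4. Inspect each junction for overlapping hits. A base or two can match both adjoining loci, and you should note any such ambiguity so that those bases are counted only once.

5. Record the chromosome, strand, genomic coordinates and cDNA coordinates of each module. Add the assembly version so that the next person can reproduce the map.

6. Add up the module lengths, appended uridines and tail. The total should equal the cDNA length, which makes this a quick way to catch copying errors.

7. Take primer sequences from the mature cDNA, including the appended Ts wherever a primer crosses them, because that is the template the primer will meet.

Enter the modules as the aligner places them and go on to primer design.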